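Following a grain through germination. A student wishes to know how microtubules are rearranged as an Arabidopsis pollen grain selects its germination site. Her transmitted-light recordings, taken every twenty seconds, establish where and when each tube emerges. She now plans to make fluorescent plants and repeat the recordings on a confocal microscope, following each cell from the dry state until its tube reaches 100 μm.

The outcome depends chiefly on the reporter. Fluorescent tubulin, dependable in somatic cells, gives largely diffuse signal in grains. This holds even for pollen-expressed isoforms under native promoters in the corresponding mutants, and the reason is unknown. EB1 fusions are also unsuitable. The MAP4 microtubule-binding domain (MBD), however, reveals arrays in grains and tubes alike.

Assemble LAT52::mCherry-MBD, with the tag at the N-terminus, in pCAMBIA1300 and transform wild-type plants. Verify the domain's origin before ordering, as conventional MAP4 is mammalian although the pollen marker has been described as Arabidopsis-derived. Breed a moderately fluorescent line to homozygosity, and confirm that germination, tube growth and fertility remain normal.

The evidence is qualitative and varies between laboratories. Test your line against anti-β-tubulin immunofluorescence of wild-type grains and tubes, rejecting it if bundling is excessive.

Start imaging dry pollen in a humid dish, then add germination medium with 0.5% agarose. Expect the initial haze to yield faint filaments around the vegetative nucleus and sperm cells within a minute or two. A central cage follows, and microtubules later enter the young tube.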